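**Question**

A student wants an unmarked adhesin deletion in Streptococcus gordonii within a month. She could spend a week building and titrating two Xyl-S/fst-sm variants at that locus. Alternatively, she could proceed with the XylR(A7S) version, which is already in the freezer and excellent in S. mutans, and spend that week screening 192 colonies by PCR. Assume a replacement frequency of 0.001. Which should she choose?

**Model answer**

The second option treats success in one species as a rough guide to another, with a generous screen to cover any shortfall. But a system poised between unwanted toxicity and insufficient toxicity may stop working altogether in a different host, and no modest safety margin covers that.

Here the shortfall would be unedited cells growing on xylose. With a fold reduction R and replacement frequency f, the correct fraction is about f/(f + 1/R). When R is barely above one, she needs some 2,500 colonies for a 95% chance, and 192 would fail about four times in five.

She should compare variants. XylR(A7S) and XylR(A7T) perform equally in S. mutans, but in S. gordonii A7S hardly selects, whereas A7T gives an R near 1,000. This is an unexplained, single-strain estimate, so she must verify it in her own strain. She should include A7T, sequence both cassettes, and plate dilutions of several clones with and without 1% xylose. From a normally growing clone with R of 1,000, five colonies should suffice.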